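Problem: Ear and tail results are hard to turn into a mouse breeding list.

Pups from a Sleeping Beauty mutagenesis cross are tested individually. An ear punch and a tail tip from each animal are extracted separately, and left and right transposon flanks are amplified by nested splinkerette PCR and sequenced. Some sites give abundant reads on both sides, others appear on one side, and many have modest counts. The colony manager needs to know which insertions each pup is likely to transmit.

Explanation: Flanks differ in how well they amplify and align, and here also in their distance to a restriction site if the DNA was digested. An inherited insertion can thus look rare or one-sided. These properties are the same in ear and tail, which makes the two tissues a useful replicate pair even without pooling.

Action: Validate the transposon bases after the primer, assign left and right reads to their shared TA site, and sum them. Rescale each library by the mean library total divided by its own total. Estimate background from unrelated animals and set the threshold only slightly higher. List every site that passes in both tissues of a pup, even when the same single junction supplies all the evidence. Impose no heterozygote-level minimum, and tolerate unequal counts. Regard sites in only one tissue as probably somatic, however abundant.

Limits: Two preparations of one biopsy cannot exclude a local clone. Early mosaic insertions can also reach both ear and tail, so favor pups lacking transposase. Plot ear against tail counts to check repeatability, and confirm transmission by breeding, including weak and one-sided candidates.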